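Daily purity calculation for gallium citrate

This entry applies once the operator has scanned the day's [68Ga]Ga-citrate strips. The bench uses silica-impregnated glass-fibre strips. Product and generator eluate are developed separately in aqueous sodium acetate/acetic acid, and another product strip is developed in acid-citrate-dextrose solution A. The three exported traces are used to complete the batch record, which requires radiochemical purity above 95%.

Aqueous acetate can give falsely high purity on cellulose paper, where part of the free gallium may migrate with the citrate. This bench uses silica on glass fibre (iTLC-SG), which separates them, so ordinary two-region integration is appropriate.

1. Inspect the eluate trace for one peak near Rf 0.1 and an empty product region. Reports from different sites do not fully agree, and this confirms the behaviour of our own materials.
2. Correct the counts for background and decay so that all regions are comparable.
3. Place the boundary on the acetate product trace near Rf 0.5, because this lies on the baseline between free gallium and the product at about 0.9.
4. Enter 100 × product counts / whole-strip counts as the purity. No allowance for hidden gallium is needed, since it stays below the boundary.
5. Enter the origin percentage from the acid-citrate-dextrose strip as colloid, because both soluble species leave that origin. Make no further deduction, as step 4 already excludes colloid.
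6. Mark the purity test as passed if the value exceeds 95%, as the batch record requires.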